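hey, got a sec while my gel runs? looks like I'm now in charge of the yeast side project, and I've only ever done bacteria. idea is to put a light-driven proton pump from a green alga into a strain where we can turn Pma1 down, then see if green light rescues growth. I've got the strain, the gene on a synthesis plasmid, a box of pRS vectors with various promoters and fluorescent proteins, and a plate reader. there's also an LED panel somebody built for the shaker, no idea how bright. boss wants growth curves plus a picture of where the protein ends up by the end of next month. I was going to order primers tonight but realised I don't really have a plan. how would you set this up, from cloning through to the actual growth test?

I'd make an untagged pump for the growth test and a fluorescent fusion for the picture, since a C-terminal tag can silence some rhodopsins. Check location first, since getting it to the plasma membrane is the likeliest snag. Order all-trans retinal with your primers tonight, because yeast don't make it.

1. Check the strain's markers and how Pma1 is controlled. If it's a GAL promoter, maintain on galactose and repress with glucose. If it's Tet-off, use doxycycline.

2. Design Gibson primers with 30 bp overlaps to put the pump between a TEF1 or GPD promoter and a terminator, once with its own stop codon and once without it, fused to C-terminal GFP. Try both CEN and 2-micron vectors. Also make an untagged dead pump by changing the proton acceptor aspartate (D85 in bacteriorhodopsin) to asparagine.

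3. Clone in E. coli, sequence, then transform yeast by lithium acetate/PEG, including empty vector. Colonies take three days at 30 °C on dropout plates. Keep three of each.

4. By week three, image log-phase cells grown with 10 µM retinal. You want a smooth rim, though that doesn't prove the fusion pumps. An extra ring around the nucleus means ER, and a filled blob usually means vacuole. If it's stuck, try 25 °C, a weaker promoter or an ER export signal.

5. Meanwhile, borrow a light meter and aim for roughly 50 to 100 µmol photons/m²/s of green to start. Check that lit cultures don't warm up.

6. Find conditions where Pma1 depletion clearly slows growth without stopping it, trying pH 4 to 6.5. Pma1 is very stable, so allow 12 to 24 hours of depletion first.

7. Start cultures at OD600 0.05 in selective medium with retinal, comparing untagged pump, dead pump and empty vector, each lit and foil-wrapped. Include no-retinal and Pma1-on controls. Grow in the shaker, sample into the plate reader for two to three days, and top up retinal daily because light degrades it.

Rescue means faster growth that needs light, retinal and the working pump. Expect a modest effect. If the curves are ambiguous, spot tenfold dilutions on lit and dark plates, which can reveal small differences.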